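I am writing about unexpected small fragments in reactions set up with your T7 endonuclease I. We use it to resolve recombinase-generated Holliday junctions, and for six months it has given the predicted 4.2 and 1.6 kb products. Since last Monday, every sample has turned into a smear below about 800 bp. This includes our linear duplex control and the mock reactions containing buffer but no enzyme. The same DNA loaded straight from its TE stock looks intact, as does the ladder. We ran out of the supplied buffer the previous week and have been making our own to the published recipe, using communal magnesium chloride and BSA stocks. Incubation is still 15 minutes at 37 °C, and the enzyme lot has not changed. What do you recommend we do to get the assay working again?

The likeliest cause is nuclease contamination of your homemade buffer. The mock reactions degrade without enzyme while DNA in TE stays intact, which clears both the enzyme and the gel. I would suspect the communal BSA first, then the magnesium chloride, water and other stocks.

Replace the buffer with the supplied one, or remake it with unopened reagents and nuclease-free water. The usual 1× recipe is 50 mM NaCl, 10 mM Tris-HCl, 10 mM magnesium chloride and 1 mM DTT, pH 7.9. BSA is unnecessary.

To find the source, incubate 200 ng of linear control for 30 minutes at 37 °C in the suspect buffer, in fresh buffer, and in fresh buffer with each old component added separately. Keep magnesium in every tube, since most DNases need it.

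- If one component brings back the smear, discard it and warn its other users. Filtering will not remove nucleases.
- If only the suspect buffer smears, discard that batch, which was probably contaminated during preparation or use.
- If everything smears, try different water, then repurify the DNA, since TE can mask a nuclease in the stock.

Once the mock stays intact, confirm that a fresh junction sample gives the 4.2 and 1.6 kb products, and freeze the good buffer in small aliquots.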